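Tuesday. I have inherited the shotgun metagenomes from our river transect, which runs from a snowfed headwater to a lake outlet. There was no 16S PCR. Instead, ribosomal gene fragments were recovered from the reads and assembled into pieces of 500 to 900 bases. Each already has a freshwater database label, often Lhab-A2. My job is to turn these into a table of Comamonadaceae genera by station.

Skipping PCR doesn't free me from the references. With genera this close, slight database misalignment can create false groups, and Lhab-A2 seems to hold *Polaromonas* relatives alongside real *Limnohabitans*. I can't simply translate labels.

I'll gather tribe references and long sequences from cultures of all surrounding genera, ungap them, and realign them jointly with my fragments. For each region covered, I'll compare trees using full-length references against trees with everything cropped to that region. Fragments earn a genus only if their group stays supported in both. The rest keep their family and tribe.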